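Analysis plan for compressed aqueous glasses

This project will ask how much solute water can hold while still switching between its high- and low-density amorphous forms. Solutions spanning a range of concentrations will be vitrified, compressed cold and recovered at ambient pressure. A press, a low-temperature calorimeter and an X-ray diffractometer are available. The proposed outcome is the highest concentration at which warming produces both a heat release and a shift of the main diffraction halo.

The proposed outcome rests entirely on end states and an exotherm, which cannot establish polyamorphism. Hyperquenched 5.8 mol % LiCl supplies both, plus a compression step, while seemingly just relaxing. This behavior is not established for other compositions or routes, and reports vary by laboratory, so we will test our series directly.

The primary outcome will instead be the concentration at which the dense glass loses its own lower glass transition. Samples and pure water will be annealed to 175 K at 1.9 GPa, decompressed at 140 K to 0.15 GPa, and quenched to 77 K. We will compare first heating scans at ambient pressure and 30 K/min, expecting water's lower transition near 120 K. Each scan will stop just after the exotherm, followed by 30 minutes at 128 K, cooling and reheating. A large 140 K step on reheating will not classify a sample, because polyamorphic glasses can show one too.

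Distinct dense and expanded transitions will count as polyamorphism. A single large step where water shows the lower transition, together with smooth halo drift during warming, will count as probable relaxation. We will report all remaining cases as structural changes with a provisional mechanism.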